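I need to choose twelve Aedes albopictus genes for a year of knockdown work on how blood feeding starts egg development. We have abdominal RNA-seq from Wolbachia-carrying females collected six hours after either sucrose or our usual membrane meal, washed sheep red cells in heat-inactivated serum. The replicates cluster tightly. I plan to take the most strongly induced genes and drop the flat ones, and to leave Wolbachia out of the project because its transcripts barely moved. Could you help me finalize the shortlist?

Hold off on dropping anything until you have a matched group fed unheated serum. Heating is itself a treatment. It disables blood components that otherwise stay active in the midgut for hours, and it can shift hundreds of genes, including those for oogenesis and lipid metabolism. It can also hide a rise in Wolbachia transcripts. Tight replicates cannot reveal a response that the meal never triggered.

1. Confirm that the current generation carries Wolbachia.
2. Obtain serum that has never been heated and split each donor's supply. Hold half at 56°C for 30 minutes and keep half fresh or promptly frozen.
3. Mix each half 1:1 with the same washed cells. Check complement by hemolysis assay and record any anticoagulant, since EDTA inhibits it.
4. Feed sucrose, heated and unheated meals in parallel. Begin with at least four pools of five abdomens each, letting pilot variance set the final number. Collect at six hours and preferably later too.
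5. Use ribosomal RNA depletion, because poly(A) selection loses bacterial messages. Express Wolbachia abundance as its reads divided by host-mapped reads, times one million.
6. Estimate all three pairwise contrasts with confidence intervals. **Rank your candidates on unheated versus sucrose**, the closest match to natural feeding. Unheated versus heated shows what your first screen could have missed, while heated versus sucrose describes only the processed meal.
7. Verify candidates by RT-qPCR. For Wolbachia, calculate 2^−ΔCt, where ΔCt is groEL Ct minus the Ct of a stable reference such as RP49. Add DNA qPCR to separate bacterial growth from transcription.

The evidence for the Wolbachia effect is narrow, and complement is not a proven cause, so let your own contrasts decide whether the symbiont stays in the project. Until then, label your list as responses to a meal containing heat-inactivated serum.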